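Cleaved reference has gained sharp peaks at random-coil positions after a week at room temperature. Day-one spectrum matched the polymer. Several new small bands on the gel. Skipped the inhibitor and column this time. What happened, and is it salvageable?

Almost certainly, leftover protease kept digesting the sample. With no inhibitor or column, it had a week to work, and the resulting flexible fragments explain both the sharp peaks and the small bands. Microbial growth could do the same, but is a distant second unless the sample is cloudy or its pH has drifted. Your day-one spectrum should still be valid.

It's salvageable if the folded core is intact. Inhibit it now and put it on ice, using 1 mM fresh PMSF or AEBSF for a serine protease, 10 µM E-64 for papain, or 5 mM EDTA for a metalloprotease. Then repeat the day-one experiment with identical settings and compare the well-dispersed peaks. If they're unmoved and retain most of their intensity, and the main gel band is still strong, you've probably only lost exposed tails or a minority of the molecules. If they've shifted, doubled or largely faded, make a new batch.

To rescue it, run the column you skipped, then use gel filtration into NMR buffer if fragments remain. A spin concentrator alone won't reliably remove the enzyme. Check the intact mass afterwards, because a cleaved serpin can stay folded and elute normally despite internal nicks. Expect the main chain plus the C-terminal fragment of roughly 4 kDa, which belongs there. A trimmed N-terminus is usually tolerable for a fingerprint comparison, but I'd remake it if the core is nicked or you need quantitative intensities, relaxation data or very small shift differences.

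For the next batch, use the least protease that gives complete cleavage, inhibit as soon as it's done, and run the column that day. You need both steps, since inhibition is rarely complete and any serpin-protease complex can slowly release active enzyme. Add 0.02% azide and store it cold between experiments. Before booking a long run, hold a few microlitres at the acquisition temperature for two days and run them beside a frozen aliquot to catch any surviving activity.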